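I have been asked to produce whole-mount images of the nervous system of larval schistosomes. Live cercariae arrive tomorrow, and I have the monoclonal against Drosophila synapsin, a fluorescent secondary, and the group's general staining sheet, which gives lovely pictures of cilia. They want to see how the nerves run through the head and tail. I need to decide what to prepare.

My first check is whether that sheet calls for Proteinase K, because synapsin staining suffers from it. Those lovely cilia are no reassurance, since a brief digest can leave them glowing with anti-tubulin while the nerves disappear. I will therefore rely on detergent alone: 2 hours in 4% formaldehyde, a rinse, then 20 minutes in 1% SDS in PBS before rinsing and blocking. I will judge success by the neuropil, the head cords and both tail cords. Should they look weak, I will try tyramide amplification, since adding enzyme could remove the very epitope I need.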